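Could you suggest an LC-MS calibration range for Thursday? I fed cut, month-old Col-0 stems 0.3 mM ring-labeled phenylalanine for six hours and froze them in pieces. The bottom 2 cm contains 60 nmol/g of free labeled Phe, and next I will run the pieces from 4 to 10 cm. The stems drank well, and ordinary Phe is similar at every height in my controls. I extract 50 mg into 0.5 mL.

Your only labeled measurement comes from the bottom 2 cm, the tissue least like the rest. It meets the feed first, lignifies actively, and probably strips Phe from the xylem. Expect twenty to thirty times less above it, or about 2–3 nmol/g. Good drinking shows that label entered, and uniform native Phe says nothing about where it went.

1. Convert the estimate to extract units. At 0.1 g per mL, 3 nmol/g becomes 0.3 µM.
2. Prepare labeled standards at 0.02, 0.1, 0.3, 1, 3 and 10 µM.
3. Make an unlabeled curve covering tens of nmol/g, which means several µM in your vials.
4. Inject pilot extracts from consecutive 2 cm pieces and adjust the range, since the expected drop has been characterized under few conditions.

Do not raise the range on the strength of the volume absorbed. Subtracting normal lignin demand from uptake leaves far too much supposed free Phe, because feeding appears to speed consumption and much of the label goes to places you have not measured.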